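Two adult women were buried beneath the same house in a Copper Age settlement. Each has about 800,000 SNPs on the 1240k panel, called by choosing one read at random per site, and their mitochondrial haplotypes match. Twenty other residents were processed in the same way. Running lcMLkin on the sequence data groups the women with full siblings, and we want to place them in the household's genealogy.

A child shares one chromosome copy with its mother at every autosomal position, whereas siblings share zero, one or two in long blocks, with probabilities 1/4, 1/2 and 1/4.

Let b be the mismatch rate between unrelated residents. Two random reads sample the same inherited copy with probability 0, 1/4 or 1/2 in those three states. Otherwise they mismatch at rate b, giving b, 0.75b and 0.5b.

Sisters therefore average b/4 + 0.75b/2 + 0.5b/4 = 0.75b, exactly like mother and daughter. The difference lies in position, because only sisters move among three levels. lcMLkin's estimate of the unshared fraction, k0, ignores position and can reach sibling values for a parent and child even at this coverage.

We should thus always plot mismatch along the chromosomes before assigning generations. The levels lie 0.25b apart, so widen 1 Mb windows until the binomial error, sqrt(p(1−p)/n) for rate p across n SNPs, is much smaller than that.

The same probabilities predict that ancIBD segments, after GLIMPSE imputation, will span three quarters of the autosomes for sisters and nearly everything for mother and daughter. Trust both checks over k0 when they agree, and otherwise leave the type open.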